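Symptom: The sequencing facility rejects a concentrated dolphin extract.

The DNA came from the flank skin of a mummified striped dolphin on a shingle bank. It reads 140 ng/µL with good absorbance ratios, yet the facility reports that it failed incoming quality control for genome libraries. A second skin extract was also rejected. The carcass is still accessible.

Such readings arise when skin dries outdoors, where sunlight and weather probably fragment its DNA. Short pieces still register as abundant, pure DNA, so ask for the facility's integrity trace.

If it shows fragmentation, resample from deep back muscle, which is sheltered. Store it bagged at −20 °C and omit ethanol, since muscle kept that way can end up more degraded. Expect weak extracts and cut enough for repeated preparations. Muscle has not proved better in every laboratory, so compare its trace with the skin's before resubmitting.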